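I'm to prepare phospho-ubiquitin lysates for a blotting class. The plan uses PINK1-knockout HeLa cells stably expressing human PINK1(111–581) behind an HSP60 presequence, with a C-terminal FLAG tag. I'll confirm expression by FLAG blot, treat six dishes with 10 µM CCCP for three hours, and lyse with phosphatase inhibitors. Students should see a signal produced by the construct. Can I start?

The obvious worry is signal from endogenous PINK1, but these cells have none.

More interesting is that I'm trusting a redirected enzyme on expression alone, and one satisfied requirement can conceal another that fails. Pseudomonas colonies can clear milk agar with one enzyme while lacking a second that they need to grow on the protein. Similarly, PINK1 anchored straight into the outer membrane can build up without detectable ubiquitin or Parkin phosphorylation, probably for want of engagement with the TOM import complex. Labs disagree about such fusions, so I would test one before relying on it.

That gap needs a construct that misses something required for activation. Mine has an HSP60 presequence, which delivers it through TOM, and begins at Ile111, which preserves the essential helix. This combination activates upon depolarization. I'll confirm expression, treat the six dishes and lyse as written.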